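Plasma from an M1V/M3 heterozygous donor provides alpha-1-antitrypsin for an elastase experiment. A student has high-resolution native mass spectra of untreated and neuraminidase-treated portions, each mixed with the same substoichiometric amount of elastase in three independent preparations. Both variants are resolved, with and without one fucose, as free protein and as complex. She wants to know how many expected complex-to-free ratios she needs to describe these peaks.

Suppose a glycoform has amount N and a fraction p becomes complex. Its signals are aNp for complex and bN(1 − p) for free inhibitor, where a and b are instrument responses. Their ratio is R = (a/b)p/(1 − p), so abundance disappears.

For otherwise matching forms 146 Da apart, a/b should be similar. Thus F = R(monofucosylated)/R(non-fucosylated) compares their odds of forming complex, although it is not an equilibrium constant.

Crucially, p belongs to the whole molecule that met elastase. Carrying F across a digestion assumes that the removed sugars played no part in the fucose effect. For M1V, that fails: core fucose appears to act through sialylated tips, and desialylation brings F to about one with the fucose still attached.

She should therefore calculate F separately for each treatment and variant, remembering that M3 is only 14 Da lighter. Expect separate references for sialylated M1V, one for desialylated M1V, and no fucose effect in M3 even before digestion. Merge a pair only if F and its uncertainty fall within tolerance around one. If digested M1V stays above one, check for residual sialylation and overlapping adducts.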